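When does a correct measurement give a wrong amount? Consider ANGPTL3, a blood protein that inhibits a fat-processing enzyme when three of its chains assemble. Standard antibody tests also detect lone chains, which seem to be inactive, so they report more inhibitor than is available.

Or consider ranking a gland's peptides by RNA reads. Some genes, for reasons unknown, have most reads in a tail that encodes no peptide, and whole-transcript counts promote them undeservedly. The mechanisms differ, but both tallies admit things other than their target.

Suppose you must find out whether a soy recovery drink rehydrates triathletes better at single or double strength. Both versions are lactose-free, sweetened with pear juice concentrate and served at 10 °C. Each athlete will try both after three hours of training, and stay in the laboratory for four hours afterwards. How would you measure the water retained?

The customary measure, intake minus urine, is another inclusive tally, and it will overshoot by whatever else it takes in.

| Tally | Target | Also counted |
|---|---|---|
| Antibody signal | Three-chain protein | Lone chains |
| Transcript reads | Coding reads | Tail reads |
| Intake minus urine | Water kept | Stool water, sweat, breath losses |

Pear juice contains fructose and sorbitol, which can be incompletely absorbed and hold water in the bowel. Double strength might therefore win falsely.

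With concentrated milk drinks after hard exercise, malabsorption can raise stool losses enough to cancel a urine advantage, even without known lactose intolerance. For this drink that is only a suspicion, so measure the losses at both strengths. You cannot simply select the right signal, as with coding reads, and must subtract the others:

- Count water intake as drink mass minus solids.
- Collect urine and stool separately, drying stool samples to find their water content.
- Subtract urine, stool water, and estimated sweat and respiratory losses, then compare strengths within each athlete.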